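When you measure DNA condensation by ethidium bromide exclusion, you usually assume that the polymer leaves the dye alone and subtract one dye-only blank. But a polymer can lower ethidium fluorescence by roughly a quarter with no DNA present.

This can happen with copolymers of PEG-grafted poly(N-isopropylacrylamide) and polylysine carrying 10 or 20 lysines, in HEPES-buffered glucose, using 20 µL of sample plus 80 µL of 400 ng/mL dye. Whether it extends to longer lysine blocks or other polycations, buffers or dyes isn't established, so check those too.

The drop comes from the polymer preparation, and quenching by the polymer itself is the likely reason. If the background also falls in polyplex wells, a dye-only blank subtracts too much and hides some dye-accessible DNA. How much that matters depends on the size of your dye background relative to the free-DNA signal.

Start with a polymer-plus-dye blank matched to each polymer concentration. Subtract it from the corresponding polyplex reading, then divide by the free-DNA reading minus dye alone. This costs extra wells and polymer, but applies whether the drop comes from quenching, dye adsorption, an optical effect or an impurity. It is workable, though greater accuracy than a dye-only blank isn't established. If only unbound polymer lowers the signal, it would overcorrect at low amine-to-phosphate (N/P) ratios, making the DNA look more accessible than it is.

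With matched blanks, plasmid fluorescence in this copolymer family falls as N/P rises, so expect less than a tenth of the free-DNA signal above an N/P of about 1.3. Values appreciably below zero mean that the blank subtracts too much, but a plateau at or above zero does not prove that the blank is right.

A DNA-free blank cannot distinguish dye exclusion from quenching of intercalated dye. For independent evidence of binding, start with gel retardation. The free plasmid band should disappear over roughly the range where fluorescence falls. Agreement supports complex formation without validating the blank correction.

Before quoting a percentage, read dye alone, free DNA plus dye, and DNA-free polymer plus dye across your working concentrations on one plate. Compare any polymer-induced shift with both the net free-DNA signal and the residual signal you want to report. If the shift is negligible against both, keep the dye-only blank. If it is appreciable against either, use matched blanks.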